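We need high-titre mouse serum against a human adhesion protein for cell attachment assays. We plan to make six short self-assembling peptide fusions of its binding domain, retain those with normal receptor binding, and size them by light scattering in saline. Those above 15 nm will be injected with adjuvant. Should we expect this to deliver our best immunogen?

Most people would worry about the peptide masking the binding surface, but your receptor check addresses that. I would look instead at the fixed threshold applied before any measure of immunogenicity. A boundary drawn around ordinary positives makes its mistakes among the unusual ones, and can remove them wholesale. In tumour sequencing, rejecting nuclei with abundant mitochondrial RNA as damaged also deletes real cancer cells from dying regions.

Your threshold removes every fusion that helps without forming stable particles in saline. You would find the best large construct, which may not be the best of the six.

A fusion can be monomeric by light scattering and nevertheless raise much more antibody than unfused antigen. Evidence is too limited to say how often, but I would remove the 15 nm limit. Exclude only for impurity, precipitation, poor yield or lost binding. If mice are scarce, choose varied peptides, including apparent monomers, with slower receptor dissociation as a tentative guide. Then compare their sera with those from a matched unfused control.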